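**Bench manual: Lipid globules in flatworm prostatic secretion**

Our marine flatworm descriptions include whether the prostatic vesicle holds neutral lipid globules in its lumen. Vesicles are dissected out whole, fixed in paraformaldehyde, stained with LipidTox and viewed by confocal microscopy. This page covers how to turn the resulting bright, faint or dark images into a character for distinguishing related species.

1. **Accept clear luminal staining of globules as present, and mark faint or dark species unknown.** The wall may shut dye out in only some species, however many specimens you stain. Evidence for this is sparse and comes from insects, so check by comparing intact and opened vesicles.
2. **View the lumen by differential interference contrast (DIC).** Packed, unstained globules hint at exclusion, though DIC cannot identify lipid.
3. **Slit further fixed vesicles, then stain.** This is the essential test, because it bypasses the wall. Begin with LipidTox at 1:50 in PBS for an hour. Avoid detergents and solvents, which can extract lipid.
4. **Image retained contents near the slit, alongside a slit positive species.** Spilled or damaged globules would mimic absence.
5. **Repeat with LysoTracker Deep Red at 1:100 for an hour.** Although not lipid-specific, it checks for dye-specific failure, provided it labels your positive species.
6. **Assign the character and record every result.** LipidTox-positive globules mean present. Write "no detectable neutral lipid structures" only when both dyes and DIC find none in exposed contents. Disagreement stays unknown, so it cannot distinguish species.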